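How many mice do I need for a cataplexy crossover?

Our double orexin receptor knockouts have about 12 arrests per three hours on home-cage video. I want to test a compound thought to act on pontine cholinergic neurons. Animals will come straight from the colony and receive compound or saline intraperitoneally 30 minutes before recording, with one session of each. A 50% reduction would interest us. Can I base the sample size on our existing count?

Yes. An existing count becomes a poor guide when mice have a pontine cannula and receive an infusion shortly before recording, since that procedure can eliminate nearly all arrests even with vehicle. Your animals are unoperated and dosed intraperitoneally, and saline by that route leaves arrests near baseline. Where the compound eventually acts has no bearing on the saline sessions, so plan in the ordinary way.

1. Set the expected saline count per mouse, m, to 12, since each animal has one control session. Set the rate ratio, R, to 0.5.

2. For 80% power at a two-sided 5% level, calculate n = 7.85 × [1/m + 1/(Rm)] / (ln R)². Here that is 7.85 × 0.25 / 0.48, or about 4.1, which rounds up to five mice.

3. Treat five as a minimum, because the formula ignores extra variation between sessions. Estimate that variation from repeat videos, simulate negative binomial counts at several group sizes, and run your intended analysis on each simulated dataset. Choose a size that detects the halving at least 80% of the time.

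4. Give every mouse both treatments in random, balanced order. Leave four or five days between them, or longer if the compound clears slowly, and record at the same time of night.

5. Have the videos scored blind to treatment. Include inactivity and wheel running, so that you can recognize a general behavioral change such as sedation.

6. Compare compound with saline using a count model that accounts for mouse and session order. Report the rate ratio with its confidence interval, and give the untreated rate alongside.

7. Analyze episode length separately. Durations are roughly exponential, so a mean based on N arrests has a relative standard error near 1/√N. Sixty saline arrests would give about 13%.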